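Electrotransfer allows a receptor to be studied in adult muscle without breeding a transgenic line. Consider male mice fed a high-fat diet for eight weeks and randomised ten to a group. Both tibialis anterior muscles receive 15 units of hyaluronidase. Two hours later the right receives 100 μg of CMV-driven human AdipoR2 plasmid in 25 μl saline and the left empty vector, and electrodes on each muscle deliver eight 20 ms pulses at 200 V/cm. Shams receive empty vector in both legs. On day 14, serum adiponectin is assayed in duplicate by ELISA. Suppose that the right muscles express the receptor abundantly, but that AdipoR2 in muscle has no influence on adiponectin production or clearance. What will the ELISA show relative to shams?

Let's start with the source: serum adiponectin comes overwhelmingly from fat. To shift it, something must alter secretion or clearance, and do so differently in our two groups.

What else does each step do? Hyaluronidase opens the matrix, but also releases inflammatory hyaluronan fragments. Saline swells the muscle, the electrodes and pulses injure fibres, and bacterial DNA stimulates innate immunity. Anaesthesia and soreness may briefly reduce feeding, while the diet itself can alter adiponectin. However, shams get all of these in both legs, so they cancel. The human protein is unmatched, but it closely resembles the mouse receptor, and any reaction in one small muscle is unlikely to change secretion from fat. As a membrane protein, it should not interfere with the ELISA either.

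Could plasmid escape and express in liver or fat? Some will reach the circulation, perhaps helped by hyaluronidase, and CMV is active in many tissues. But naked DNA is rapidly degraded and scavenged, and the permeabilising field is confined to the leg. Substantial liver transfection takes a rapid intravenous injection of roughly 2 ml, whereas we put 25 μl into muscle. We would need to alter a sizeable share of liver or fat to move such an abundant hormone, and we expect only traces of expression there.

We should therefore see essentially the same serum adiponectin as in shams on day 14, within ordinary animal and assay variation, despite abundant receptor in the right muscles.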